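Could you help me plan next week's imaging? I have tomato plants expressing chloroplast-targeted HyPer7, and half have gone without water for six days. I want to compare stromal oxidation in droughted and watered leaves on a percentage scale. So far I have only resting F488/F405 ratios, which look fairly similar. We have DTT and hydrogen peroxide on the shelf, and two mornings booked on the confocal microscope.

Normally each group's DTT reading defines zero, but DTT can oxidise HyPer7 in redox-altered leaves, making them appear too reduced. Whether droughted tomato does this is uncertain, and similar resting ratios guarantee nothing.

Start by comparing 10 mM DTT with mock at three minutes under both watering regimes. Where DTT gives no decrease, express stromal ascorbate peroxidase, omit DTT, and accept that floor only if it falls below an enzyme-free control. Failing that, scale everything between the watered wild type's validated minimum and peroxide maximum, provided both groups' maxima agree, and state that reference.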